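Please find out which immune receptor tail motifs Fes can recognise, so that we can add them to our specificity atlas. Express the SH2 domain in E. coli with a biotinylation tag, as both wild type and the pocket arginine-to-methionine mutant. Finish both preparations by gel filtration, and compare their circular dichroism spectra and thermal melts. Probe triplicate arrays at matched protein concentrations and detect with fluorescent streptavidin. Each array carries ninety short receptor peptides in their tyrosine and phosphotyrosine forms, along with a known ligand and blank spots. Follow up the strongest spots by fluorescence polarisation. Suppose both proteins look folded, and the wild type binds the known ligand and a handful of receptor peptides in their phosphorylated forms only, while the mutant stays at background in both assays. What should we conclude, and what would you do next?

My first reading is that these peptides bind the Fes phosphotyrosine pocket, but that depends on the mutant being silent for the right reason. It could simply be damaged protein, although gel filtration, circular dichroism and the melts make that unlikely. It could also carry less biotin than the wild type, in which case equal protein concentrations would give unequal streptavidin signals. That would worry me if I had only the arrays. Polarisation, however, reports the tumbling of a labelled peptide and needs no biotin, and the mutant fails there too.

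Could the phosphorylated spots look better because they hold more peptide, or simply more negative charge? Uneven synthesis could distort their brightness, but it would not produce binding in solution. General attraction to phosphate should light up much of the array, whereas I have a handful out of ninety, all dependent on the pocket arginine. Direct binding of streptavidin to those spots would have appeared on the mutant arrays as well. Its multivalency may flatter weak interactions, so I would not treat intensity as affinity, but it cannot explain the polarisation results either.

What remains concerns the reach of the claim. An isolated domain meeting a short, already phosphorylated peptide tells me what Fes can recognise. It leaves open whether that tyrosine is phosphorylated in a cell and whether Fes is recruited there, and a dark spot could reflect a poorly made or poorly presented peptide. Neither limitation weakens the positives for a specificity atlas.

I would conclude with good confidence that the Fes SH2 domain recognises these motifs directly, in a phosphorylation-dependent manner, through its canonical pocket. I would enter them in the atlas now, with their sequences and the array and polarisation results obtained for each, and record the remainder as not detected under these conditions. No further experiment is needed.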